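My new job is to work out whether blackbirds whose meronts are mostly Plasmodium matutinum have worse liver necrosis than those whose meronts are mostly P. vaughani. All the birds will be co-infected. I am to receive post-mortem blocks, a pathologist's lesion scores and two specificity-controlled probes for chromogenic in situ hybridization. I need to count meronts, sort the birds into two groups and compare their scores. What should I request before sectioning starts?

Everything rests on putting birds in the right group. I could sort on A/(A + B), with A for matutinum and B for vaughani, but that ignores meronts neither probe labels. With the probe pair and protocol where this is known, the sum falls below the genus count in roughly half of co-infected blackbirds with meronts. I could misclassify enough birds to distort the lesion comparison.

So I need four consecutive sections per liver, stained in one run: genus, matutinum, vaughani, genus. I'll count several matched regions and call the genus average G. Where ample counts agree, ordinary shares will do. An excess means checking cross-hybridization and genus staining.

Where the sum is consistently low, beyond the disagreement between genus slides, I'll record 1 − (A + B)/G as unassigned. Matutinum then spans A/G to 1 − B/G, and vaughani B/G to 1 − A/G, assuming the genus probe misses almost nothing.

Could I just credit the remainder to vaughani? No. Weak detection is only one candidate, and those meronts might lack both targets. Ranges cover either case, which makes them my first choice even without established performance in tissue.

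I'll request the genus slides now. Birds with a gap will join a group only if a lower bound clearly passes half. I'll report the rest, along with those with sparse counts, as unclassified.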